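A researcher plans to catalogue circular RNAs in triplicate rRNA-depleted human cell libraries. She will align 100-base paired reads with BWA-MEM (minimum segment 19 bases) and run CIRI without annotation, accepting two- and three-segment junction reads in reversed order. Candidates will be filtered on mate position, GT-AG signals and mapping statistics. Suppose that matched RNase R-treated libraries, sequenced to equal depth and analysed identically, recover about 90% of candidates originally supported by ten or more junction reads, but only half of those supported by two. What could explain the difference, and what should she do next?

CIRI responds to reads whose segments align in reversed order. Circles produce these, but so can template switching, misalignment between similar sequences and rearranged linear transcripts. The filters remove many such artefacts, with rare survivors concentrated among weakly supported candidates. If no circles were present, RNase R should remove most junctions along with their linear templates. Recovery of 90% therefore strongly supports the abundant group.

Sampling matters much more at two reads. With a true mean of two and no enrichment, a repeat library has roughly a 59% chance of giving at least two reads, and an 86% chance of giving at least one. RNase R usually enriches circles at equal depth, which should improve those odds considerably. Conversely, many two-read candidates will be rarer molecules that were sampled luckily, and some real circles are nicked and digested. Half recovery therefore cannot be equated with half being false.

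Circle size could affect detection, but accepting three-segment reads accommodates short circles and short flanking exons. Any remaining alignment bias applies to both libraries, and every candidate has already been detected once by the same method. Size may leave some circles out of the catalogue, but it is unlikely to explain a 40-point recovery gap.

The likeliest explanation is sampling loss of rare circles together with a larger share of artefacts among two-read calls. She should retain well-supported, resistant candidates as the confident catalogue and label the weak ones provisional. Next, she should measure enrichment among confident circles, confirm depletion of linear transcripts, and downsample both libraries to estimate recovery at two reads. A shortfall against that benchmark would suggest artefacts, which she can check in a sample of recovered and unrecovered candidates using divergent RT-qPCR with and without RNase R, followed by junction sequencing.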